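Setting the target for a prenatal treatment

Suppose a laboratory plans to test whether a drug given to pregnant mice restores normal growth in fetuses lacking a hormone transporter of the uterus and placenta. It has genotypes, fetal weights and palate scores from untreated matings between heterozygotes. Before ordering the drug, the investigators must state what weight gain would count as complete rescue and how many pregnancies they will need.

Both answers depend on what counts as normal. Wild-type fetuses in these litters share a mutant mother and mutant neighbors, and may themselves be growth-restricted. A target based on them could be too low, and a drug that helped the whole litter equally would leave the gap between siblings unchanged.

First run untreated intercrosses beside wild-type × wild-type matings from the same colony, matched for age and parity. At the intended endpoint, estimate mean weights for nulls (K), their wild-type siblings (S) and offspring of wild-type parents (P), keeping heterozygotes separate. Adjust for sex and litter size, treating litter as random.

Complete rescue requires a gain of P − K = (S − K) + (P − S). The existing records omit the second term. Such shared effects are documented for few genes and can reverse with age, so that term must be measured at the chosen stage.

Then give drug or vehicle to both crosses. For 80% power at two-sided 5% significance, allow roughly 16s²/d² dams per arm, where s is the standard deviation of litter means for nulls and d is the gain to be detected.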